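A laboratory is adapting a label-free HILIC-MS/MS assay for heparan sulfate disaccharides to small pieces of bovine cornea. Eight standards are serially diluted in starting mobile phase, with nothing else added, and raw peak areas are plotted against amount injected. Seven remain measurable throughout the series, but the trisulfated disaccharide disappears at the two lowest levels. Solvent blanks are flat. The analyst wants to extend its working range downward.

When one disaccharide fails early, consider what else is in the vial. An analogue internal standard, held constant during dilution, can contribute background that hides its closest relative, as ΔUA,2S-GlcNCOEt,6S can for ΔUA,2S-GlcNAc,6S. These vials contain no internal standard, so that cause is excluded. The usual investigation of a fragile, highly charged compound is appropriate.

Begin with a full scan of a mid-range standard. At the retention time of the trisulfated species, look for ions corresponding to loss of about 80 Da, which indicates sulfate loss. If they are prominent, soften the source conditions and see whether the intact precursor recovers. Next, look for sodium adducts, which divide the signal among several ions, and reduce salt contamination if they are abundant. Test for adsorption by comparing fresh and stored dilutions in different vial materials.

Repeat the dilution series under the improved conditions, and confirm the lowest usable level with replicates. Before measuring tissue, add known amounts to a corneal digest, because standards in solvent cannot reveal matrix suppression.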